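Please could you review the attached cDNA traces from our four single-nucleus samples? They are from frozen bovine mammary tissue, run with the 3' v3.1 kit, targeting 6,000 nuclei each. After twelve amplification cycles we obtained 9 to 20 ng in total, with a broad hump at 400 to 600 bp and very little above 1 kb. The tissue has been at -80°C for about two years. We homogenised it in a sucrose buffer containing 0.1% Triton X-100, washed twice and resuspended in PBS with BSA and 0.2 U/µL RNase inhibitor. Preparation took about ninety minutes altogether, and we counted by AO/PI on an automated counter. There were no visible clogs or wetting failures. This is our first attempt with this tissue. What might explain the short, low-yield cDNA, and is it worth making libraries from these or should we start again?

The likeliest explanation is RNA degradation, and I would start again if you have tissue left. I can't see the traces here, but good cDNA usually extends well beyond 1 kb. Low yield is common with nuclei, so the size is the greater concern.

The causes I'd consider, in order, are:

- RNase activity during isolation. Mammary tissue, especially when lactating, is RNase-rich, and you mention inhibitor only in the final buffer. Use 1 U/µL in every buffer, homogenise 25 to 50 mg straight from frozen, keep everything on ice and aim for 30 to 45 minutes.
- Degradation before isolation. Two years at -80°C is normally fine, but slow collection or a thaw is not. The fix is a better block, ideally frozen within thirty minutes of collection.
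- Fat and debris inflating the count. This would explain low yield better than short cDNA. Remove the fat layer after the first spin, transfer to a clean tube, filter at 30 to 40 µm and verify the count by fluorescence microscopy. Add an iodixanol cushion if it remains dirty.

To separate these, extract RNA directly from a frozen piece and from nuclei at the end of a trial preparation. A tissue RIN of about 7 or higher with smeared nuclear RNA implicates the isolation, whereas poor tissue RNA implicates the block. Judge the nuclear RNA by its size distribution, since RIN is unreliable for nuclei. If both look good, check the reverse transcription reagents, particularly the template switch oligo, and the bead cleanup.

If the samples are irreplaceable, make a library from the best one, using the usual quarter of the cDNA and 14 to 16 index PCR cycles. Sequence about 5,000 read pairs per nucleus, and proceed with the others if you see a clear knee and recognisable cell types. Otherwise, prove the revised preparation on one sample before committing all four.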